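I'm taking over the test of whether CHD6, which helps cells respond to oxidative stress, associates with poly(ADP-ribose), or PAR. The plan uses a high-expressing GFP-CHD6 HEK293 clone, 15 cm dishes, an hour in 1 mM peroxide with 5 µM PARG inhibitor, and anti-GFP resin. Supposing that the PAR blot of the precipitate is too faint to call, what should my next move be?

My instinct would be to find an even brighter clone. But that treats the bait as a passive hook, when it belongs to the system that determines how much ligand gets made. Pushing up a regulator like that can shut off the supply of the thing it is meant to collect.

With CHD6, this is what happens: high levels sharply curtail PAR formation after peroxide. The inhibitor slows breakdown and can't make up for missing synthesis. A brighter clone is unlikely to help, and I might abandon a real interaction.

The next blot should instead show total PAR in this clone and a GFP-only line, with and without peroxide, all with inhibitor. If the clone barely responds, I'll drop the peroxide and use it just as a source of protein. I'll coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR for 30 minutes, quench with 80 µM biotin, and wash. Then 5 µL of beads get 2 mg of extract for two cold hours, followed by washes and a GFP blot. I'll run GFP-CHD4, GFP alone and biotin-only beads alongside.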